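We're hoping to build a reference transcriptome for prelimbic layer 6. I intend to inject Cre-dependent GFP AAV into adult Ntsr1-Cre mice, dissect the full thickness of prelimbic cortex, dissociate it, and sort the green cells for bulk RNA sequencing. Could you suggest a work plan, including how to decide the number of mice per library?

Cre is your only criterion for layer 6, and dissociation destroys the anatomy that could confirm it. In prefrontal cortex, this driver behaves differently from lab to lab. Animals listed as GN209 have yielded mainly layer 6 with scattered layer 5 cells, whereas GN220 has yielded relatively few cells, in layer 5a and projecting to accumbens. A perfectly clean sort could therefore give you the wrong transcriptome.

Ask which founder you hold, though I wouldn't count on that being the deciding factor. Then inject three mice for histology, covering deep prelimbic cortex and a motor cortex control site. Immunostain GFP, with calbindin for layer 2/3, Ctip2 for 5b and 6, and FoxP2 for 6. Work out what fraction of green cells lies above layer 6, since those will enter your tubes too. Image accumbens and mediodorsal thalamus, redoing injections with fewer than roughly 100 cells before ruling out either projection.

If layer 5 and accumbens dominate, change to FoxP2-Cre and test it identically. If layer 6 and thalamus dominate, size your pools from a trial sort and sequence them as enriched for layer 6.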